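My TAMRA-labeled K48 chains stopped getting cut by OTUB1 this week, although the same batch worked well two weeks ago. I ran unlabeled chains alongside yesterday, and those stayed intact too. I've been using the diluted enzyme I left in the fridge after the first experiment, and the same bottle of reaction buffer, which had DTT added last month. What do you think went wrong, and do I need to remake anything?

Your diluted OTUB1 has most likely lost activity in the fridge, possibly helped by spent DTT. Replace the dilution and the buffer, but keep the chains. The unlabeled ones failed too, which points away from your TAMRA batch.

Dilute enzyme sticks to tubes and unfolds over time, and month-old DTT may no longer protect the catalytic cysteine.

1. Make fresh buffer, such as 50 mM Tris pH 7.5 and 100 mM NaCl, adding 5 mM DTT on the day.
2. Thaw a stock aliquot of OTUB1, dilute it to the concentration that worked before, and give it 10 to 15 minutes in that buffer at room temperature.
3. Test it on unlabeled chains at 37 C, sampling at 0, 15 and 60 minutes. Run the old enzyme in fresh buffer alongside.

If both work, the buffer was the problem. If only the new aliquot works, the fridge dilution died. Either way, you can return to the TAMRA chains with fresh enzyme. If neither works, try 1 to 5 µM OTUB1 and another DUB such as USP2. Cleavage by USP2 alone would make a new OTUB1 prep worthwhile.

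From now on, keep concentrated single-use enzyme aliquots at minus 80 C and 1 M DTT aliquots at minus 20 C. Adding 0.1 mg/mL BSA to same-day dilutions limits losses to the tube.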